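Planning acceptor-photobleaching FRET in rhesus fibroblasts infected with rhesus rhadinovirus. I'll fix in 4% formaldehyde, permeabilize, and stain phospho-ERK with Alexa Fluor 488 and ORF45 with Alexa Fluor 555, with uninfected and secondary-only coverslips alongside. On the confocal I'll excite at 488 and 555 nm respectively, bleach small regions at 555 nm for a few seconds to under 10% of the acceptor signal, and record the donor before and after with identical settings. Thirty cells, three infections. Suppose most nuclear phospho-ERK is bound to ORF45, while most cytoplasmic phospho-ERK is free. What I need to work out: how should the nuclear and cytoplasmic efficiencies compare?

Bleaching the acceptor restores donor fluorescence wherever transfer was occurring, so apparent efficiency is (donor after − donor before) / donor after. Each region averages over all its labelled phospho-ERK. Bound molecules can contribute transfer, while free ones add donor signal that barely changes. The value therefore scales roughly with the bound fraction, assuming similar complex geometry and staining in both compartments.

Could the antibodies hold the dyes too far apart? Primary and secondary antibodies add distance, but they are flexible and carry several dyes, and this pair has a Förster radius of roughly 7 nm, so some dyes on a shared complex should be within range. That lowers the absolute efficiencies in both compartments without changing their order. Leaving under 10% of the acceptor likewise causes only a small, shared underestimate.

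I'll compare the compartments within each cell and treat the three infections as the replicates. Nuclear efficiency should be clearly higher, with cytoplasmic efficiency low and close to background.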